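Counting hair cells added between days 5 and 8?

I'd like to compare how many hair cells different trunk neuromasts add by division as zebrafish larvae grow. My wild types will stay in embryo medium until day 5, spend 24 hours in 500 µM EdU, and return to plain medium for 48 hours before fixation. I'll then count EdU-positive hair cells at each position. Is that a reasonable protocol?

Give the pulse and chase just as you planned, identically for every larva. EdU timing becomes a concern after a day-long gentamicin treatment, when labeling only from washout can miss the regenerative increase. Your larvae are growing undamaged, so ordinary labeling applies.

After fixation, run the click reaction, stain with HCS-1 and DAPI, and count hair cells with EdU-positive nuclei in the same identified neuromasts in each fish. Compare positions within larvae, and read the counts as hair cells whose precursors replicated DNA between days 5 and 6.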